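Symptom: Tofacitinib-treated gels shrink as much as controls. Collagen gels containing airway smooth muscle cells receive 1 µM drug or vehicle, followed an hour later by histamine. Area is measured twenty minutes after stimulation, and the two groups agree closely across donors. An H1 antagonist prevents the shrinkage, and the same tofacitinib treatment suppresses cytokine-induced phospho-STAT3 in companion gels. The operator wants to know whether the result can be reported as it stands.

Gel area reveals a pathway's role only if inhibition covers the period when that pathway acts. When contraction develops over days, as in fibroblast–monocyte cultures, a dose at casting can miss an effect that later addition reveals. Here, contraction follows the stimulus within minutes, shortly after dosing, and the companion gels show that the drug is active. Additional dosing times are unnecessary.

Compare paired donor means and give the difference with its confidence interval. Report that JAK inhibition at this concentration did not detectably reduce acute histamine-induced contraction.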